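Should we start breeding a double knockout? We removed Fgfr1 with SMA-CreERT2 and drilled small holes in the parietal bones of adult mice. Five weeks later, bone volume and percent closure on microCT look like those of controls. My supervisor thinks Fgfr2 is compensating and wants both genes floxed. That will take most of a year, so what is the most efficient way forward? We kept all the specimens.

About three fifths of the bone repairing these holes grows along the dura, where SMA-CreERT2 labels few cells. Your single knockout could therefore have a phenotype buried in the scan total.

Before breeding, cut central sagittal sections and stain with H&E. Using the cement line to exclude old cortex, outline three areas of new bone: outer surface, leading edge and dural surface. Make the first two your primary genotype comparisons, with one mean per site per mouse. Verify labeling in injured reporters on your tamoxifen schedule. Losses confined to labeled sites would show that Fgfr1 already matters by itself.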